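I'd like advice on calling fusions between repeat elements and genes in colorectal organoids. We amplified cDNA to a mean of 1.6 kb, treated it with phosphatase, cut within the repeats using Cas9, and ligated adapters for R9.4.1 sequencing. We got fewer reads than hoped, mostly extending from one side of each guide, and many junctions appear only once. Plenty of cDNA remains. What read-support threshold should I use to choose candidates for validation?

Remake the library before choosing a threshold, since sparse reads cannot separate rare fusions from ligation artefacts. Check your run's first 30 minutes: probably over half the available pores showed adapter. Phosphatase does not remove cDNA's numerous 3′ hydroxyls, which are thought to accept adapters incompletely and carry them into the flow cell.

Terminating those ends is the priority. React 2 µg cDNA with 20 U terminal transferase in 50 µL transferase buffer with 0.1 mM ddGTP and 0.25 mM CoCl₂. Allow two hours at 37 °C, stop with 20 minutes at 75 °C, and bead-purify before your phosphatase and cutting steps.

Your one-sided coverage suggests that Cas9 stayed bound. Before tailing, add thermolabile protease (typically 56 °C for 10 minutes, then 70 °C for 15) for better balance and about fourfold more output.

Support for this workflow is narrow, so measure your own artefact rate. Before blocking, spike in foreign DNA bearing a guide site, then calculate the fraction of its reads joined to organoid cDNA. Set your threshold above the support those false junctions reach, and validate candidates from fresh RNA.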